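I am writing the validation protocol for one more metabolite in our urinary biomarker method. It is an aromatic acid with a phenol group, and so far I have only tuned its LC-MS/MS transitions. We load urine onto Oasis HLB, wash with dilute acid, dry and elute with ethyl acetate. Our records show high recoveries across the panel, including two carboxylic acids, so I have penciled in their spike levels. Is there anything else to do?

Records like yours build up because a method is developed around its original compounds, so they say little about a newcomer. Your conditions can recover ordinary acids well yet lose a phenolic acid almost completely. Budget for roughly 10% recovery until you have a measurement. That is a loosely supported planning figure, specific to this sorbent, wash and eluent.

Before fixing levels, put the full panel through both HLB and another chemistry such as Bond Elut Plexa. Plexa may give near-complete recovery of your metabolite, though polar neutrals can suffer on it. Each sorbent needs pooled-urine blanks plus triplicate spikes made before and after extraction. Compute 100 × pre-spike area / post-spike area, using a labeled version if the blanks contain the compound.

If much is missing, assay the flow-through, wash and an extra ammoniated methanol elution to distinguish poor retention from poor release. Alter the sorbent or eluent accordingly. Finally, measure post-spike area / solvent area in dilute and concentrated urines, multiply by recovery to set your levels, and check repeatability at the lowest.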